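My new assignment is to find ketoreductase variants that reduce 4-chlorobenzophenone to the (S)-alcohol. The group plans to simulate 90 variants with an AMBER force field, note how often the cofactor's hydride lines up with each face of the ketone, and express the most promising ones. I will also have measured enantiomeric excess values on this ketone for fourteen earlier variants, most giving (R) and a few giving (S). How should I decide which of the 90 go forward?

What catches my eye is the pair of aromatic rings on the carbon being attacked. The plan is a near-attack conformation count, and bulky, conjugating groups at the reacting atom are a warning for those. In limonene epoxide hydrolase with cis-stilbene oxide, simulated with Yamber3, such counts get the enantiomer backwards about every other time, and more simulation doesn't help. It isn't established that this carries over to a reductase or to AMBER, so I have to find out for my own system.

The fourteen earlier variants therefore come first, under exactly the protocol intended for the 90. I'll score the (R) and (S) groups separately. I need both recovered, with more correct calls than I'd get by writing "(R)" fourteen times. A respectable overall score could conceal a miss on every (S) variant, and those are the ones I'm after.

If that fails, I can go to chiral HPLC. For a handful of candidates I could also try density functional theory on the competing transition states. That gets the direction right in the hydrolase, though on little evidence and only for very selective enzymes, so it would need the same test on my known variants.

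I'd adapt the hydrolase recipe, where clusters of 319–354 atoms work. I would cut out the substrate, catalytic residues and pocket lining, with the hydride donor replacing the attacking water, then assign protonation, cap the cuts and fix the boundary atoms. Both transition states get optimized with B3LYP-D3(BJ)/6-31G(d,p). Zero-point energies and SMD solvation at dielectric constant 4, computed at that level, get added to 6-311+G(2d,2p) single points. The lower total names the alcohol.

I won't sort candidates by the gap. Even in the hydrolase it misses by 5 kJ/mol or so, sometimes more, and a barely selective variant may get the wrong sign.

So I'll queue the fourteen now. If counting passes, I'll filter with it. Otherwise all 90 stay in play, and HPLC settles the choice.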